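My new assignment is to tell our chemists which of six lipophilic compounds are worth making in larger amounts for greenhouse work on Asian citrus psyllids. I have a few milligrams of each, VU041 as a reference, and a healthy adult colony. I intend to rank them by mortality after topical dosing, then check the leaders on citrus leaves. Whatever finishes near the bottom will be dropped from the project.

Most people would dissolve everything in ethanol and raise the dose of anything that seemed weak. That could cost us a good candidate. In these psyllids, 0.01% Tween-80 increases VU041's potency more than tenfold topically and more than a hundredfold on leaves, and much higher doses can fail without it. My ranking could end up reflecting the vehicle.

For VU041 I can just use the surfactant. The other six may not respond alike, so each gets a moderate and a high dose with and without Tween-80 in one cohort, against matching vehicle controls. I'll keep it where it improves kill, omit it where both preparations work equally well, and lower or replace it if it kills controls.

To make the vehicle, I'll bring 100 µL of Tween-80 to 10 mL with absolute ethanol and dilute that a hundredfold in ethanol. Each compound starts at 1.5 mg/mL, followed by four threefold dilutions in its vehicle. A 200 nL droplet on a chilled adult's abdomen then delivers 300 ng at the top dose. I need ten adults per dose in each of three cohorts.

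Controls get the identical vehicle, and fewer than 10% should die. At 24 hours I'll correct the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C), and fit the curves.

For the leaf check, I'll dilute DMSO stocks into water with 0.01% Tween-80, holding DMSO at 0.1%, controls included. I'll apply 10 ng/cm², dry the leaves for 24 hours at 25 °C, and cage adults on them. Intoxication and death get separate counts at 24, 48 and 72 hours, since even VU041 takes about two days to leave half moribund or dead at this rate.

The chemists will get each potency with its vehicle stated, and nothing will be dropped solely for failing without surfactant.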